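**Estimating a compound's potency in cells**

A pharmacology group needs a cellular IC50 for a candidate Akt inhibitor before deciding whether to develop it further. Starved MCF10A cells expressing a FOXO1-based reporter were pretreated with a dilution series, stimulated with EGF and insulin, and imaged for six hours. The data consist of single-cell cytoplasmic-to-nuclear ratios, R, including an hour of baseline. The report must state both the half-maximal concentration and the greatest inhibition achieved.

The usual approach is to fit peak response against concentration, but here the peak includes export that Akt inhibition cannot prevent. Even fully inhibited cells show a rise lasting roughly an hour, probably driven by other kinases, before their traces fall and stay low. A curve built from peaks therefore has a false floor. A complete inhibitor can appear partial, and its IC50 may be distorted. Baseline correction leaves this stimulus-induced floor in place.

Build the curve from the later response instead.

1. Run reference wells containing unstimulated cells and stimulated cells pretreated with vehicle or one of two established Akt inhibitors, such as MK2206 and ipatasertib, at their lowest fully effective concentrations.
2. For each reference drug, compute f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t), where ΔR is the population median change from baseline.
3. Begin the analysis where both fractions remain close to zero. The one-hour figure is known for only one combination of reporter, line and stimulus, so verify it locally. Without reference wells, discard at least 60 minutes; 90 allows a margin.
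4. End each dividing cell's trace about 75 minutes ahead of its steep mitotic drop, which is morphological.
5. Score every cell as its median R over the same interval, for example 90-360 minutes, less its median during the 30-60 minutes before stimulation.
6. Verify that the reference drugs give scores near or below those of unstimulated cells, and that they lower R when added during the plateau.
7. Inspect vehicle traces for a ceiling, which can persist for 4-8 hours and conceal partial inhibition. Use less growth factor or a longer recording if necessary.

Finally, take the median score per well and fit a four-parameter logistic curve against concentration. Report the IC50, the maximal inhibition relative to the reference drugs, and the window used. To assess inhibition within the first hour, measure PRAS40 phosphorylation separately.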